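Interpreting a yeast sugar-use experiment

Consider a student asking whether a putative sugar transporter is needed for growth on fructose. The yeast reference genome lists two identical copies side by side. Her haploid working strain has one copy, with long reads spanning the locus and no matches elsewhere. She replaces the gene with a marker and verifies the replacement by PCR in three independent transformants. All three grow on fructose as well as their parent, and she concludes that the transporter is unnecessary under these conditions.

The student's reading is correct. Unchanged growth is ambiguous when a strain has two copies that accept the same cassette, because every recovered mutant may have lost the same one while the important copy survives. Insertions must then be assigned to individual copies.

Her strain, however, had only one copy to lose. The reference strain's extra copy has no bearing on her cells, and routine verification establishes that the gene is gone. She can report it as dispensable for growth on fructose in this strain, within the precision of her measurements.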